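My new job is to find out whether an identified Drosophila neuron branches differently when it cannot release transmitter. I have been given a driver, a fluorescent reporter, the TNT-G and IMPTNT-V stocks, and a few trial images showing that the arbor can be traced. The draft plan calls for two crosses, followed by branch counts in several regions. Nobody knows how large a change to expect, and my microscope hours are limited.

What would I conclude if the two crosses came out alike? I would want to say that nothing had happened, but both constructs might have moved the counts. IMPTNT-V can have a slight branching effect of its own, and it may keep a little activity. That concern rests on one cell type, with no established cause, so I cannot look up a correction. Two crosses could do for a dramatic phenotype, but mine may be subtle.

First, I will add a cross with the reporter and no toxin construct, keeping the driver and background identical across all three. This is the change that matters most. IMPTNT-V stays because it controls for expressing a transgene. If my hours run out, I will image fewer regions and keep every genotype.

Second, I will tally dendritic and presynaptic branch points separately, since a gain in one could offset a loss in the other. If the left and right cells overlap, I will label just one.

Third, I will take each region's means, writing R for reporter alone, I for inactivated toxin and T for active toxin. I need confidence intervals on three differences. T − R gives me the whole change, I − R tells me what the control does, and T − I gives the extra effect of the active form. The draft plan would have delivered only the last, which is the first minus the second.

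Fourth, I will read I − R before anything else. A nonsignificant test will not reassure me unless the interval also excludes shifts I care about. If I find the control partway between baseline and toxin, T − I may be too small. If both lines move equally, I must leave residual activity and nonspecific effects open. I will also check whether dimmer labelling is concealing fine branches.

Finally, I will repeat the work with Kir2.1 before claiming that lost activity is responsible, because the toxin's disruption of vesicle trafficking could affect axon growth directly.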